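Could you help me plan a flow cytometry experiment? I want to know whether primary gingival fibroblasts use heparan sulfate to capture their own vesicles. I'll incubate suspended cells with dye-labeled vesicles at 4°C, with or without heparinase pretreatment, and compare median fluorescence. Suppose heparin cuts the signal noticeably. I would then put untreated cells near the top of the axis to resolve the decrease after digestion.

A quick run at those settings could push digested cells off scale and understate an increase. Heparin inhibition doesn't exclude one. In uninfected Hs27 fibroblasts, vesicle preparations bind heparin and are partly blocked by it, but digesting heparan sulfate on either vesicles or cells multiplies attachment at 4°C by roughly 2 to 2.5.

Split each cell preparation into mock and heparinase tubes, and confirm removal by antibody staining. As a starting point, try the Hs27 conditions of heparinase I at 1.2 and heparinase III at 0.6 milliunits/mL, for one hour at 37°C. Chill, add equal vesicle doses, and wash. Above all, position the mock population so that a several-fold increase and a decrease both remain measurable. Check the brightest tube for saturation, then hold settings constant across paired repeats.

Is this sure to work? You can rely on keeping events on scale to prevent clipping. You can't count on a rise, because results vary from lab to lab and the Hs27 increase isn't established for gingival cells. Run the paired comparison and let it settle the direction for your cultures.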